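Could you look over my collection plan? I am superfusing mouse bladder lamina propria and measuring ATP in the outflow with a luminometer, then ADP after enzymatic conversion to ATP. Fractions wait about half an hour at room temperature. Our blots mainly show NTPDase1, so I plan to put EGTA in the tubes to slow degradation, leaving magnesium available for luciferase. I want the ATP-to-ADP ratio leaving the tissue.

Chelating calcium is a common precaution, but here it can backfire. Soluble enzymes travel into your fractions, and with EGTA and magnesium they may destroy ATP faster while leaving ADP untouched, whatever NTPDase1 alone would do. Your ratio would read low. Evidence across labs is mixed, so test your outflow first. Split tissue-free fluid into portions with and without 5 mM EGTA, spike separate tubes with ATP or ADP, and follow each for thirty minutes against buffer-matched standards. If either decays, quench fractions immediately in cold acid, neutralize just before reading, and verify recovery.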